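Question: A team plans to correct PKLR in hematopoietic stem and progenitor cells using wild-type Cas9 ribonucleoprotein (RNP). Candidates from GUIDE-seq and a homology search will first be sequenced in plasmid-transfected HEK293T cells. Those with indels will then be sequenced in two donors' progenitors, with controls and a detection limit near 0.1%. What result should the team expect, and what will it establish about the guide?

Model answer: The design makes a positive result in a proxy the condition for being tested in the real material. Such a filter is safe only if everything that happens in the real material also shows up in the proxy. A higher overall event rate doesn't guarantee this, since individual events can trade places when conditions change.

The proxy here is HEK293T. Because brief RNP exposure generally causes less off-target editing than sustained expression, the retained sites will probably show fewer indels in progenitors, and perhaps none. But a discarded site could be edited in progenitors, possibly because their chromatin, repair or mode of delivery differs. The team might then announce high specificity after throwing away the contrary evidence. A negative result would establish only that the retained sites lacked detectable indels.

Sites found solely by prediction can be edited in primary cells when all GUIDE-seq hits are negative, and even when those predicted sites are at background in the line. This rests on little evidence, so it can't be forecast for a particular guide. The team should drop the filter and deep-sequence both complete lists, probably dozens of sites, in progenitors under the intended treatment conditions. They should confirm weak signals in independent donors, and state the nomination methods, number of sites and detection limit with their claim.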